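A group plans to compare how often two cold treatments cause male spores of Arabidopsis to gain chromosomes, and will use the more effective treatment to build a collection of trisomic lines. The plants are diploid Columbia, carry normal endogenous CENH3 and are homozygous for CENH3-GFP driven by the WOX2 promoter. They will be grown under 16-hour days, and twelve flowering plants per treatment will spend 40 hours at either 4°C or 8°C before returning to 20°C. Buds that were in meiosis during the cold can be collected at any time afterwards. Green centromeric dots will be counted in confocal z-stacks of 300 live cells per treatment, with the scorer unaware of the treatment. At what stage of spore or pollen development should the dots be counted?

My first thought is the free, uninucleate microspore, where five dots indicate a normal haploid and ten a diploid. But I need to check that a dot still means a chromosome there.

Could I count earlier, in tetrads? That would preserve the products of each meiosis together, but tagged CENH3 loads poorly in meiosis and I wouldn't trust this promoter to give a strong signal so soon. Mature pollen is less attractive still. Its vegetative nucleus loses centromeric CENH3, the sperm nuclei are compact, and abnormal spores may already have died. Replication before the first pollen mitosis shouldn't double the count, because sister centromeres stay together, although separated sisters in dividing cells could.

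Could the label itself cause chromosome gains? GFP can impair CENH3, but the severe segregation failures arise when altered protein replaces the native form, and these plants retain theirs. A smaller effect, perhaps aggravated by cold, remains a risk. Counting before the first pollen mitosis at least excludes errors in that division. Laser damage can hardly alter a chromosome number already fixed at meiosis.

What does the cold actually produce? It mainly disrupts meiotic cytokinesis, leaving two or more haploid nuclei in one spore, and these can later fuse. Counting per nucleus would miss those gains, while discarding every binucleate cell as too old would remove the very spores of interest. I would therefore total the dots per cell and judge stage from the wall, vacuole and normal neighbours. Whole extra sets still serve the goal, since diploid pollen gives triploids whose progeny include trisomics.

That leaves two assumptions untested: that the label is visible as soon as spores are free, and that every green dot is label. Reasoning can't settle either. Limited experimental evidence suggests that this promoter can give countable dots only late in the uninucleate period, and that younger Arabidopsis spores can contain an autofluorescent dot resembling a centromere until about the mid-uninucleate stage. One false dot matters when the difference between five and six is what I want to measure.

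The stage to score is therefore the late uninucleate microspore, large and vacuolate but not yet dividing, together with any multinucleate spores of the same age. I expect mostly five dots, with some near ten, and would record exact totals so that single gains stay distinct.

Laboratories don't all agree on these timings, so my confidence is only moderate. I would first compare successive buds of the reporter line and plain Columbia under the same confocal settings, looking for the point where background dots have gone and centromeres are distinct. I would then match both treatments to that morphology, since they may develop at different rates.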